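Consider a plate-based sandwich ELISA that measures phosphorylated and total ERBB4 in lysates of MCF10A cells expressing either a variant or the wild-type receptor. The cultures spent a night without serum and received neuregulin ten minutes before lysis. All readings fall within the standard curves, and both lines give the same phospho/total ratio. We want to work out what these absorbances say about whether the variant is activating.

Each absorbance reflects receptor state at lysis, which depends on culture history, h. Thus we measure

R(h) = (phospho/total)variant ÷ (phospho/total)wild type.

Activating variants can give R(pulse) ≈ 1 while R(prolonged deprivation) > 1, so the first cannot exclude activation, whatever the detector. Therefore choose h to match the growth test: eight days without EGF, retaining 10% serum, with and without continuous 50 ng/mL neuregulin-1β. Within either condition, R reproducibly above one indicates activation. Because this duration is only lightly tested, interpret negatives only when a known activator, such as S303F, exceeds wild type.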